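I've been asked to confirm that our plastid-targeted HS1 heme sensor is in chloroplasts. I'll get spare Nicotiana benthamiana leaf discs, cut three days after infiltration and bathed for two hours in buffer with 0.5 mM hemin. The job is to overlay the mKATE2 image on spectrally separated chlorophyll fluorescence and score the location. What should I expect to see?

The hemin bath gives me pause. A compound that must cross into living tissue may never arrive, making its target seem unresponsive. Without surfactant, hemin can fail to shift this kind of sensor even in the cytosol, probably for lack of uptake. Labs disagree, so anyone validating a heme response should check against 5-aminolevulinic acid and gabaculine, which raise and lower the leaf's own heme, though hardly in nuclei.

But to mislead me, failed delivery would have to change what I'm scoring. Heme quenches EGFP, and I'm using only mKATE2, the reference fluorophore, to find the protein. It marks the same place whether hemin enters or not.

If targeting works, I expect mKATE2 in the chlorophyll-containing bodies, with little in the surrounding cytosol. I'll take the discs as they come, collect both channels and score the overlay.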